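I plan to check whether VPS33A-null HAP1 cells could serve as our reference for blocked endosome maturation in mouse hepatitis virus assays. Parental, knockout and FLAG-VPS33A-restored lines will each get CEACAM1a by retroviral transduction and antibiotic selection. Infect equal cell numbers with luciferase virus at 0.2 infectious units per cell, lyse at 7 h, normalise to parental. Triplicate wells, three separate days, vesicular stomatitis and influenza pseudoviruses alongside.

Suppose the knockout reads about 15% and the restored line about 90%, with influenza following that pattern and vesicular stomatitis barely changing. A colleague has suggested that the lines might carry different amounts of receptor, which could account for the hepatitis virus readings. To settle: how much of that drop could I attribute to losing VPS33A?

Let's start with what a knockout and rescue comparison assumes. It is most straightforward in cells with a native receptor, where all the lines inherit roughly the same supply. Our HAP1 cells get mouse CEACAM1a in three separate transductions, and antibiotic selection only guarantees some expression. Your colleague is therefore right that the levels could differ.

How different would they need to be? If infection were proportional to receptor, we would need roughly sevenfold less in the knockout, with the restored line happening to land near parental. If receptor is in excess, we would need a bigger gap still. Selected pools made with the same vector average over many integration sites, so differences of up to roughly twofold are more plausible. Single clones would deserve more suspicion.

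Then we look at the other viruses. Influenza uses sialic acid, so CEACAM1a levels cannot explain why it falls and recovers in the same lines. Vesicular stomatitis pseudovirus, which fuses in earlier endosomes, barely changes, arguing against generally poor uptake or reporter expression. That is the pattern we expect when losing VPS33A disables HOPS-dependent late endosomal traffic.

We can therefore attribute most, and plausibly all, of the drop to losing VPS33A. Restoration recovers 75 of the 85 lost percentage points, or nearly 90%, although that is not an exact causal partition. Surface CEACAM1a staining would tighten the figure and answer your colleague, but these results would support using the knockout as our reference for a strong, incomplete block.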